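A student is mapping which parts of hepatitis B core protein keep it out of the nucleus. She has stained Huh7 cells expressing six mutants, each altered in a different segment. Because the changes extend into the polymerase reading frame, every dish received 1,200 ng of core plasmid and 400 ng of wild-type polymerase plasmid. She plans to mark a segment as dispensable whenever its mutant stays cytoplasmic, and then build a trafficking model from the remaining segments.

**1. Can these images show that a segment is dispensable?**

They cannot do so alone. Extra polymerase favors cytoplasmic core, and her 1:3 ratio could conceal a modest nuclear shift. A contributing segment would then vanish from her model.

**2. How should she repeat the transfections?**

She should bring the polymerase-to-core mass ratio below 1:5, for example by pairing 150 ng with her 1,200 ng. Each mutant also needs testing without added polymerase. Since no published dose-response curve supports the limit, she should try a nuclear mutant with 0, 40, 80 and 150 ng, equalizing DNA with empty vector, and choose a lower dose if nuclear accumulation drops.

**3. What justifies putting a segment on the map?**

Its mutant should shift in the same direction with and without polymerase, relative to wild type at identical dose, time and antibody. Wild type can itself be nuclear when expression is early or low, so she must first survey its behavior. She should score roughly 500 positive cells per blinded sample in three experiments, verify comparable expression by Western blotting and confirm shifts by fractionation.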